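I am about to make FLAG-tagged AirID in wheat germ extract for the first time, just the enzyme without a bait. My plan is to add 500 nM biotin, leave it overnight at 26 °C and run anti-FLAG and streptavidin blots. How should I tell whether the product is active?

Give it something else to label. Under those conditions, working AirID leaves no detectable biotin band on itself, so your streptavidin blot could condemn a good synthesis.

Incubate the product with biotin, ATP, magnesium and an unbiotinylated AviTag protein of a different size. Run the same mixture without enzyme alongside. Biotin on the substrate, absent from that control, establishes catalysis, though not proximity labelling. If you see it, keep the enzyme, and next test whether AirID-p53 labels its known partner, supplied as GST-MDM2.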